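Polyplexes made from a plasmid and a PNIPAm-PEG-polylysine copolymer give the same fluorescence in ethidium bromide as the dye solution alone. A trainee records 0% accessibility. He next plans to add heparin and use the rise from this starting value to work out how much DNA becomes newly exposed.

Question 1. Is his starting value secure?

No. This polymer type may quench ethidium by around 25%, a provisional figure he must check. The lowered background could hide DNA that is already accessible.

Question 2. What should he measure?

He needs identically treated, DNA-free blanks (P) containing dye at each polymer and heparin concentration.

Question 3. How should he calculate the rise?

He should compare 100 × (S − P)/(D − B) before and after heparin, where S is the sample, D is free DNA with dye, and B is dye alone.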